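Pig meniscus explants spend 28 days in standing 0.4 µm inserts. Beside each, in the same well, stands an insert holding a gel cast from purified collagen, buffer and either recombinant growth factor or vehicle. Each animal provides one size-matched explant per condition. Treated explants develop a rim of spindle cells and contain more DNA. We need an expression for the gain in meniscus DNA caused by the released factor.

Subtract each animal's control value from its treated value. Measured DNA equals resident DNA plus any brought by incoming cells. That second term can matter after weeks beside living fibroblast tissue, although laboratories' findings are mixed and such cultures need their own check. These gels contain no cells, so the term is zero and the rim is native outgrowth.

Thus, for each animal, d = treated DNA − control DNA. Across n animals, report mean(d) ± t × SD(d)/√n, using n − 1 degrees of freedom, as the meniscus's own gain.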